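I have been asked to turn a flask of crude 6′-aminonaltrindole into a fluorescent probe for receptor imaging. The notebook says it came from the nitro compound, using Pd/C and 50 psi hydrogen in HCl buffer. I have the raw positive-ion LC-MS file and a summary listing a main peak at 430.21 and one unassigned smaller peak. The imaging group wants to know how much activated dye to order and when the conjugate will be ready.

The dye order depends on how much of this material is the right amine, and the HCl makes me want to check. It would be easy to dismiss the small peak as over-reduction, especially since Pd/C and hydrogen often strip chlorine from aromatic rings. Yet a phenolic morphinan can gain chlorine under these conditions. That byproduct would still couple, leaving us with two fluorescent ligands that might bind differently. The evidence is thin and gives no expected level, so I need to measure ours.

1. I will add 33.96 to the target mass, for chlorine replacing hydrogen, and extract the trace at 464.17.
2. I will look for 466.17 coeluting with it at about one-third the intensity. The pair should normally separate from the target. I will stay in positive mode, because a simple chloride adduct gives 464/466 in negative mode.
3. I will also check for nitro compound at 460.19, hydroxylamine at 446.21 and over-reduced amine at 432.23, then estimate proportions from the chromatogram.
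4. If the chlorine pair is there, I will remove that compound before coupling and take its proton NMR spectrum. The probable site is C-1 or C-2 of the phenol ring, which should leave a one-proton singlet near 6.6–6.7 ppm. I must integrate it, since the parent's two protons can also appear as a singlet.
5. I will calculate the dye requirement from the purified amine, allowing for its salt form.

If we need more amine, I will hydrogenate with acetic acid in place of HCl. I will start from the free base, because a hydrochloride salt would bring chloride back in, and I will check that crude in the same way. The imaging group can have a delivery date once I know whether this batch needs an extra separation.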